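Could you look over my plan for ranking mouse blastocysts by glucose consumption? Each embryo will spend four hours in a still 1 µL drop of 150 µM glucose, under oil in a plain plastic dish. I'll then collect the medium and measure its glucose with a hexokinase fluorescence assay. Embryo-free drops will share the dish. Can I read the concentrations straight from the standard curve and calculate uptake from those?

Prepare your standards in the same medium as the drops, and compare every embryo sample with the embryo-free drops from its dish. That comparison accounts for medium background and for changes shared during incubation and handling.

Small, still drops can give misleading glucose readings when a glucose oxidase electrode sits in them, generating hydrogen peroxide that lingers and adds to its current. Your embryos incubate on plain plastic, and you measure the medium afterward with hexokinase. There is no sensor making peroxide, so the standard curve applies.

Collect equal aliquots, note each incubation time, subtract the reagent blank and check that the readings fall within the standards. Then calculate:

uptake = (control concentration − embryo-drop concentration) × drop volume / time.

With concentrations in µM, volume in µL and time in hours, the answer is in pmol per hour. Use the scatter among control drops to judge how small a difference you can resolve. Rank the blastocysts by these uptake values, and treat embryos that fall within that scatter of one another as tied.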